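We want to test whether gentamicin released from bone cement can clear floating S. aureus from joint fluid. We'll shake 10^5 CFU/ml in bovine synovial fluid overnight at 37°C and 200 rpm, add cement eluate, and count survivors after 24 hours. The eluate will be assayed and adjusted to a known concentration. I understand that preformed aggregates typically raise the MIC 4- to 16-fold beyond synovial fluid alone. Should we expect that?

Erratic release from cement would be most people's concern, but you are measuring the concentration, so that is covered. The difficulty is that you're taking a figure from one stage of a continuing process and applying it to a later stage. When a specimen keeps changing shape, identical ingredients don't guarantee an identical test.

That range describes microscopic aggregates, about 5–30 µm across, which form in roughly six hours under your conditions. Clumps can be visible by nine, so an overnight culture will probably contain them. Both forms occur in infected joints, so yours is a legitimate model, but clumps may respond differently and I can't give you a number for them. You could end up crediting or blaming the cement for a departure that comes from the culture's age.

Decide which size you mean to challenge, and add the eluate when it is present. Experience varies from lab to lab, with clumping in an hour or two in some setups, so check your own isolate and fluid lot in the vessel you'll use. Inspect by eye and by confocal microscopy on either side of six hours, as well as at six. Dose one group while most cells are in 5–30 µm aggregates and no clumps show, and another after clumps appear. Use the quoted range only as a rough guide for the first group, and get results for both before claiming that the eluate clears joint fluid.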